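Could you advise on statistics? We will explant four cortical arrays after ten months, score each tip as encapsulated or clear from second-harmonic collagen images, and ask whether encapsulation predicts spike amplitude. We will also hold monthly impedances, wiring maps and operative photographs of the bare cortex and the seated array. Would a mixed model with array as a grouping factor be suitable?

Look first at your predictor, which turns the presence of one molecule into a diagnosis. If other structures carry that molecule, their properties get attributed to the one you care about. Immunologists meet this with CD63, a surface marker of granule release that can remain raised when release has stopped, probably because other vesicles carry it.

Your second source is healthy pia, which can be stripped off with the array and cover its tips. Electrodes that recorded well would enter the model as encapsulated, and scar could look both common and harmless.

Classify the tissue before fitting anything. Trace vessels across each uncleaned array, mirror the tip-facing view, and align it with the electrode positions on the bare-cortex photograph. Corresponding paths identify pia. Large spikes there, including in late sessions, favour displacement over failure to penetrate; poor recordings are inconclusive. Let the vessels decide the label, since amplitude is your outcome. Then fit a model accounting for array, with pia excluded from fibrosis, both with and without unresolved electrodes.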